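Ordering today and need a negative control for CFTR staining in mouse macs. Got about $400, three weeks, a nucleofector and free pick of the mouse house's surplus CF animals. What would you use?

I'd use bone marrow macrophages from a surplus true Cftr-null mouse, such as a Cftr tm1Unc homozygote with no rescue transgene, alongside a wild-type littermate. They're free, ready in a week, and every cell is null.

Check the allele and regenotype before choosing, including for the FABP-hCFTR transgene. Avoid gut-corrected nulls carrying it, because their macrophages express human CFTR despite the intestinal promoter, so real staining could be mistaken for background. F508del and G551D mice still make protein, and hypomorphs such as tm1Hgu retain some normal CFTR.

- Today, spend the money on M-CSF, genotyping reagents and whichever of the secondary and Fc block you lack.
- In week one, grow femur and tibia marrow for seven days in DMEM with 10% FBS and 20 ng/mL M-CSF, feeding on day three or four. Freeze spare marrow, plus ileum from both mice in OCT.
- In week two, replate about 100,000 cells per 12 mm coverslip, stain both genotypes together and image at identical settings. Block with 5% serum from the secondary's host and anti-CD16/32, and include no-primary wells. An anti-mouse secondary should be adsorbed against rat so it won't detect the Fc block.
- Keep week three for repeating with another pair or two.

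If only point mutants or gut-corrected animals are available, nucleofect transgene-free wild-type marrow with Cas9 protein and two synthetic guides against an early coding exon, then differentiate it alongside mock-treated cells. Wild-type littermates from a gut-corrected colony may carry human CFTR, which mouse guides can miss. Get a quote first, since the reagents could take the whole budget, and confirm editing by sequencing because some cells will escape. Pooled siRNA is a fallback if guides can't arrive in time, but partial knockdown of a faint signal is hard to interpret.

Stain the ileum while the marrow grows. Macrophage CFTR is very low and many antibodies recognize the mouse protein poorly, so look for apical crypt staining that disappears in the null. If that fails, try another fixation or antibody. If it works but wild-type and transgene-free null macrophages stain equally, their signal is background.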